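A nematode larva's cuticle must be partly digested before antibodies can stain the cells beneath. For unknown reasons, some strains need much longer than others, so a fixed digestion can leave them sealed and falsely negative.

Feeding lipid-deficient worms holds a similar trap. A free fatty acid may fail to prevent developmental arrest although the same dose of its methyl ester helps, possibly by passing through membranes more easily. In both cases, failed delivery can pass for a biological negative.

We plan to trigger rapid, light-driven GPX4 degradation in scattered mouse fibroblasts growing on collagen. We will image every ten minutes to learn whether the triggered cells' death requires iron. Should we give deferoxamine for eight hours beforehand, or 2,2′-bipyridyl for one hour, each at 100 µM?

Here too, an agent kept outside could make an internal requirement disappear from view.

| Agent | Likely barrier | False conclusion |
|---|---|---|
| Antibody | Cuticle | Protein absent |
| Free acid | Membranes | Lipid irrelevant |
| Deferoxamine | Plasma membrane | Iron unnecessary |

In HeLa cells, hours of deferoxamine can stop spread without protecting triggered cells, probably through poor entry. Laboratories report differing outcomes, and for fibroblasts this is only a suspicion.

Choose membrane-permeable bipyridyl at 100 µM and keep it present throughout, with vehicle and unilluminated toxicity controls. Check the suspicion in separate deferoxamine wells, scoring triggered cells on their own. If it holds, only bipyridyl should rescue them.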